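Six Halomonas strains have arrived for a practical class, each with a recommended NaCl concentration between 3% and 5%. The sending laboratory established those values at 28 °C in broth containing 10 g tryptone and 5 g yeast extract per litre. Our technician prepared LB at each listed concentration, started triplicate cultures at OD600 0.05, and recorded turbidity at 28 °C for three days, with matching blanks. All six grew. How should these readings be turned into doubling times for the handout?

Begin with where a salt recommendation comes from. It describes growth in one particular base medium. When a Halomonas value obtained in Marine Broth is carried into LB, the requirement can shift, often upward, and LB should be tried at 8% NaCl, with 2% as the fallback. These recommendations were obtained in the tryptone and yeast extract base of LB itself. No change of base has occurred, so the listed concentrations stand and the usual calculation applies.

Each reading is the sum of the medium's background and the turbidity of the cells. Subtracting the matching blank leaves a value X that is approximately proportional to biomass at low density.

During exponential growth, biomass increases in proportion to itself, so dX/dt = μX. Integrating gives ln X(t) = ln X(0) + μt. The growth rate μ is therefore the slope of ln X against time, fitted over at least two hours of exponential growth.

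Doubling requires μt = ln 2, so the doubling time is ln(2)/μ. Fit each replicate separately, and report the mean and spread with the medium, NaCl concentration and temperature.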